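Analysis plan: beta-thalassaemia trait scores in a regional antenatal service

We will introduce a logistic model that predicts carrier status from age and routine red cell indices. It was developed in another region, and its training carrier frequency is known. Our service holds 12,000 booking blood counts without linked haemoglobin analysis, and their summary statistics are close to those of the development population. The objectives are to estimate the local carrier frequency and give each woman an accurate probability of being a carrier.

Predicted probabilities embed the training prevalence, t, and can be corrected by a constant log-odds shift if predictor distributions within carriers and non-carriers are unchanged. Iron deficiency or analyser differences could breach that condition. Expectation-maximisation and confusion-matrix inversion would amplify such differences into prevalence errors, while mean predictions would be biased towards t.

Local prevalence, π, will therefore come from confirmatory testing of randomly selected women within the training age range, irrespective of their indices. We will test 3.84π(1 − π)/d² women for a 95% margin d. Planning values of 0.05 for π and 0.02 for d give 456. Expectation-maximisation will serve only as a sensitivity analysis.

Each woman's log-odds will be shifted by ln[π(1 − t)/(t(1 − π))], with the calculation repeated at the confidence limits of π. Because benefit in this population is unproven, we will compare original and adjusted deviance and calibration plots in a separate confirmed sample. Residual miscalibration will prompt refitting of the intercept and slope. The referral threshold will be selected locally.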